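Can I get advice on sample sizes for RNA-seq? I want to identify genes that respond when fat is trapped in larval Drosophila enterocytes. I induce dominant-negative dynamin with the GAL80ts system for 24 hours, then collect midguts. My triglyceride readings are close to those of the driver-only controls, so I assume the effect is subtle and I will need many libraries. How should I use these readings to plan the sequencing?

Fix the collection time before choosing a sample size. With this block, guts load with droplets within 3 to 6 hours and have lost much of that load by 24, possibly through a secondary failure of uptake. Your readings may describe the aftermath of strong retention. Extra libraries would only characterise that aftermath more precisely.

Do a Nile red series at 0, 3, 6, 9, 12 and 24 hours with identically heated controls, since the window has only been described qualitatively, in second instars. Go with the earliest point that looks like lipophorin knockdown, or 6 hours if you must skip this. Bring larvae almost to stage at 18°C and stagger their moves onto prewarmed food.

Remeasure triglyceride per polar lipid at that point, and stain siblings from every sequencing batch. Base replication on expression variability in those early samples, because triglyceride readings cannot supply it.

Also consider sequencing lipophorin knockdown guts, which stay loaded. Shared changes are better candidates for a response to fat, as dynamin affects much else.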